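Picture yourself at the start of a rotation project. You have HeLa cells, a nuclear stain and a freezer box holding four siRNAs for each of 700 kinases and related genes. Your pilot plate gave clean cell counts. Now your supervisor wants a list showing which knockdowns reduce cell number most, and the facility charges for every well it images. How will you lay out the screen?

Mix each gene's four siRNAs equally in one well, at the total dose you'd use for one. That takes 700 wells per replicate instead of 2,800, and your ranking can be just as reproducible as if you'd averaged separate wells. Run it twice. Then put leftover money into different sequences for your best candidates, because an off-target effect comes back every time you repeat the reagent. Some labs do find singles better, so try both layouts on a subset and see which agrees more with another vendor's siRNAs.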